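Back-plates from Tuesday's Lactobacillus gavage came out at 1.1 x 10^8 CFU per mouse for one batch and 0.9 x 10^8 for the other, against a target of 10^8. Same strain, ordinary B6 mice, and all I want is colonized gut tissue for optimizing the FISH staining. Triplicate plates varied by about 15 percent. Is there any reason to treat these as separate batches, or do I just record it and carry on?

Just record it and carry on. Both doses are within 10 percent of target, and the gap between them is about what you'd expect with plates varying by 15 percent. Even a real difference that small wouldn't matter for FISH optimization, so note both counts and treat the mice as one group.

Harvest timing will matter more, because gavaged lactobacilli often wash out of conventional mice within days. Take tissue soon or plate a fresh pellet first, bearing in mind that resident lactobacilli will also grow on MRS and light up with a genus probe. Leave the gut contents in place, fix in methacarn to preserve the mucus, and include a smear of your cultured strain as a positive control. If the smear is dim, adjust the lysozyme step first.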